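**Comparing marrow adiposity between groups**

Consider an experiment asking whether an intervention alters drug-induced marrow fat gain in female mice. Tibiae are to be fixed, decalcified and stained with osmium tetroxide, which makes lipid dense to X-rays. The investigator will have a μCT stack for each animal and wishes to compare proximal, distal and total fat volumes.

The usual practice is to average all well-stained specimens, but this admits bones with a ruptured proximal cortex. These give low proximal and total volumes and sometimes conceal a strong treatment effect. Their distal fat is not detectably reduced, so it cannot certify them.

Before segmentation, whatever the handling history, examine coded proximal cross-sections for a broken wall. Compare ruptured and intact specimens within groups, above and below the tibia-fibula junction. Retain distal values where they agree. Present the pooled results too, but rest proximal and total conclusions on intact specimens.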